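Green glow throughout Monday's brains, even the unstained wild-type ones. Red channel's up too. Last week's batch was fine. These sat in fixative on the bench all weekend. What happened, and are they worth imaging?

The weekend in fixative is almost certainly the cause. Prolonged aldehyde fixation produces broad green and red autofluorescence, and the glow in unstained wild types rules out your antibodies. They may still do for locating bright cells, but I would repeat anything involving faint processes or intensity measurements, since overfixation also dims GFP and masks epitopes.

1. Image one labeled brain and one wild type at identical settings. If the expected cells stand out clearly in single slices, scan the rest for anatomy.
2. If contrast is poor and the brains are precious, stain your target with a far-red secondary such as Alexa Fluor 647, where the background is usually lower.
3. As a last resort, try fresh sodium borohydride at 1 mg/ml in PBS, three times for 10 minutes, then wash well before staining. Test a couple first, with tubes open in the hood because it releases hydrogen. Expect only partial improvement. Extra washing or glycine alone will do little.

If you have spare flies, dissecting again is the better use of your time. Fix in 4% paraformaldehyde for 20 to 30 minutes at room temperature, then wash three times in PBS with 0.3% Triton. Washed brains can wait over the weekend at 4°C in the dark. If a normally fixed batch also glows, replace the fixative.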